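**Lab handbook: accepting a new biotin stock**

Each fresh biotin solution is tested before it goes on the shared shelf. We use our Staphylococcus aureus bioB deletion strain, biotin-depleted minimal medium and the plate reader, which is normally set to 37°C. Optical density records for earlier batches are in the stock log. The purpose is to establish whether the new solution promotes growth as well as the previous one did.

1. Keep the reader at 37°C. Strains that make biotin may benefit only away from their optimum, although reports conflict and you should check any such strain yourself. This mutant cannot make it, so it needs biotin at 37°C too.
2. Give washed, heavily diluted cells no biotin, 4 nM old stock or 4 nM new stock. Washing limits carryover.
3. Compare doubling times, calculated as ln2 divided by the exponential slope of ln(blank-corrected OD) against time.
4. Accept the stock if supplemented cultures match and unsupplemented ones stall, which confirms that growth depends on the addition.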